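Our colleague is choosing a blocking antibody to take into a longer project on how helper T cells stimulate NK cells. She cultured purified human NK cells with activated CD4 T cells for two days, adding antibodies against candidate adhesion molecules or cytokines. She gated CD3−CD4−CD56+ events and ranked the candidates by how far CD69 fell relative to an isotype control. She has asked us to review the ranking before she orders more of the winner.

Repeat the experiment with NK cells dye-labelled before mixing, and rank the antibodies using that label before ordering anything. NK cells can gain CD3 through T cell contact and can also stain dimly for CD4, so her gate may omit many of them. An antibody that alters contact could alter how many are omitted. The ranking would then mix changes in activation with changes in which cells were counted.

The repeat should run as follows.

1. Establish that the NK preparation is pure, as the dye will also mark any residual T cells.
2. Incubate it in 5 µM CFSE at room temperature for 10–15 minutes, quench, and wash thoroughly. Reduce the dose if it harms viability or spills over, and move any FITC antibody elsewhere.
3. Supply all treatment, isotype and NK-only wells from this batch. Run unlabelled T cells alone, plus unlabelled NK cells to reveal dye effects.
4. Dissociate conjugates with EDTA and pipetting, then stain for viability, CD56, CD3, CD4 and CD69.
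5. Take live singlets and draw the CFSE boundary between labelled and unlabelled cells, ensuring they remain distinct. Use all labelled cells as the denominator, including CD3-positive and CD4-dim ones, and verify CD56.
6. Check that T-only wells contribute almost nothing. Labelled CD3-positive events should have single-cell scatter and far less CD4 than T cells. Wide pulses with full T cell brightness point to conjugates.
7. Recalculate each antibody's effect against the isotype control and rank again.

For every donor and treatment, she should also report f, the fraction of labelled cells her original gate removes. Multiplying f by the CD69 percentage in retained cells minus that in removed cells gives the gate's error. Marker acquisition has limited supporting evidence, and the resulting CD69 bias is an inference, so this calculation will show whether it affected her choice.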